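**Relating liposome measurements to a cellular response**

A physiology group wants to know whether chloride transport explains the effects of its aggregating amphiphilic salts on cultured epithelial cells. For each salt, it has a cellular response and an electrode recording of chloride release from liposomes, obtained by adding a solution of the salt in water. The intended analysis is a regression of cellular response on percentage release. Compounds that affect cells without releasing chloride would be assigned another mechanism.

Consider what the predictor measures. Let D be the added dose and f the fraction effectively delivered. A simple Hill model gives blank-corrected release as

E = 100(fD)^n / [K^n + (fD)^n],

where K is the delivered dose giving half release and n is the Hill coefficient. Half release therefore requires D = K/f. Poor delivery and poor transport are indistinguishable, so a flat recording cannot establish another mechanism.

This matters because salts that release chloride from DMSO stocks may do nothing detectable from water. Before regressing, remeasure the series, especially the negatives, by direct addition of 5 mM neat DMSO stocks. Work upward from 10 mol% by volume, within the leakage limit of solvent-matched blanks.

The model does not predict which solvent wins. With a pH-gradient readout, certain salts perform similarly from DMSO and 95:5 water/ethanol. That contrast remains unexplained, and reports across laboratories are inconsistent. Compare all three solvents yourself at equal D in one assay and liposome batch, include the formulation given to cells, and attach stock solvent and concentration to each value.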